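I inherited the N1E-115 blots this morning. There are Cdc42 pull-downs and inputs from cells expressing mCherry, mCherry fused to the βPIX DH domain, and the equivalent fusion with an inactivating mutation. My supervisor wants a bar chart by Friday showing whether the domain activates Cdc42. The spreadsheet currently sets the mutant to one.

What can that mutant still bind? Myosin II restrains Dbl-family exchange factors through their DH domains, so a dead fragment could occupy myosin, liberate the cells' own enzymes and raise Cdc42-GTP. The spreadsheet would conceal that. I'll recalculate pulled-down over total Cdc42 with mCherry set to one. If equally expressed fragments rise together, I'll suspect a noncatalytic effect. Reports are inconsistent, so I need my own check: capture native βPIX by an epitope outside DH and see whether each unit brings down less myosin IIB.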